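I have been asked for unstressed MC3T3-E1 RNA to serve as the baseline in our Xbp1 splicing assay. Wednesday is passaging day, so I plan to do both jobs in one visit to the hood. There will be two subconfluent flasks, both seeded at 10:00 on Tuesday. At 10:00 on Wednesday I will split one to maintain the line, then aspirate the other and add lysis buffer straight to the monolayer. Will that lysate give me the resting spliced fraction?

The thing to watch with MC3T3-E1 is time since plating. Passaging alone makes these cells splice Xbp1 substantially as they reattach and spread, with a peak around 6 hours and a return to baseline by 24. RNA taken on Wednesday afternoon from the newly split cells would therefore look stressed.

My RNA, though, comes from the other flask. Those cells will have had a full 24 hours to recover, and I am lysing them where they sit, without replating. The baseline is valid, so I will collect it on Wednesday morning as planned.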